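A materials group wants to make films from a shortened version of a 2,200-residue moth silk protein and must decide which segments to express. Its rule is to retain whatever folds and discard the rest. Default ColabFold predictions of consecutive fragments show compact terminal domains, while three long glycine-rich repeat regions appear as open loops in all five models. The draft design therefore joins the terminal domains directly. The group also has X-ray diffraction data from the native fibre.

The deletion is justified only if the loops reflect the protein, so trace how they arose.

AlphaFold2 receives an alignment produced by a database search. The depth available at position i is d(i), the number of aligned sequences without a gap there. A hit confined to a terminal domain increases the total sequence count but adds nothing to d(i) in the repeats.

Next, depth depends on what the search accepts as well as on what exists. Glycine-rich repeats have strongly biased composition, and MMseqs2 can leave them almost unmatched, probably because it suppresses such hits. With little alignment information, AlphaFold2 tends to produce coil. Every model inherits the same shortage, so five agreeing models do not settle the matter.

It follows that true disorder and an unsuccessful search can give the same picture. To distinguish them, hold the sequence fixed and change the search.

Begin by calculating d(i) for the existing alignments. Then take unmasked fragments of fewer than about 1,000 residues, with whole domains, and search UniRef90, small BFD and MGnify using Jackhmmer. Merge the hits, with provisional minimums of 50% query coverage and 20% identity. Since a short terminal domain may occupy less than half a fragment, lower the coverage limit if its homologues disappear. Recalculate d(i) and confirm a gain within the repeats, which can reach hundreds of times the original depth.

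From these alignments, predict five models with eight ensemble passes, a separate setting from recycles, and relax them in Amber. Compare topologies between models, independent runs and the three repeat regions. Tabulate domain depth and pLDDT under both searches.

If a fold recurs as depth rises, even at pLDDT around 50, the grounds for deletion are gone, and a construct retaining a whole repeat domain should be tested. The fold is still an alignment-dependent hypothesis. Experience with the procedure is slight, and new hits may share composition alone, so check simulated diffraction against the fibre data. If coil persists despite deep coverage, disorder becomes more credible.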